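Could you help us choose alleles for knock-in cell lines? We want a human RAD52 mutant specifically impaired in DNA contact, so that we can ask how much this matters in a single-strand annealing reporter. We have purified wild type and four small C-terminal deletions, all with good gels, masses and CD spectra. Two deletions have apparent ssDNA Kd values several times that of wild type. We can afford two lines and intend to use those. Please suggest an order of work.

Hold the editing until you know what those affinities mean. Purified RAD52 may contain open rings alongside closed ones that look equally healthy but bind about ten times more weakly and are unresponsive to RPA. C-terminal deletions can tip the balance toward closure. For independent forms and trace DNA, 1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed), with f the open fraction. A severalfold loss therefore need not involve any DNA contact.

1. Profile all five proteins by high-resolution cation exchange at pH 7.0, from 0.2 to 0.6 M NaCl. The evidence for two forms is mixed across labs, so this checks whether the concern applies.
2. Assign the peaks by electron microscopy, expecting open rings to elute earlier.
3. Remeasure binding with the open pools at equal ring concentrations.
4. Advance deletions that remain weak, once a direct binding test supports DNA contact by that region.

A deletion that recovers probably alters ring opening and is a poor choice for your question. Closed rings may be an overexpression artifact, so that shift might do nothing in cells.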